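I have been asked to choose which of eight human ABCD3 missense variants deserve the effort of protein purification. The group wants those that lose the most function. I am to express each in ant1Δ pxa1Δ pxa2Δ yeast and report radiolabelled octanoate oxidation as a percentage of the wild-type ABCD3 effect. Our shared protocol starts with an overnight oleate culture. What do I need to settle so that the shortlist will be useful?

I should grow the entire panel on ethanol instead of oleate. Even wild-type ABCD3 gives no significant gain over empty vector in this strain after oleate growth, whereas it raises oxidation after ethanol growth. Without that gain, I cannot tell a damaged variant from a healthy one.

The calculation makes this plain. Retained activity is 100 × (variant − empty vector) / (wild type − empty vector), with each term being labelled CO₂ plus acid-soluble products from equal amounts of cells. On oleate, my denominator would be indistinguishable from zero, and I would be choosing proteins to purify from noise.

All ten strains therefore go into 2% ethanol medium, without oleate or Tween 80, overnight at 28°C. Both reference strains must be grown this way alongside the variants, so old oleate control values are of no use. I will describe the score as support of octanoate oxidation, since it reflects ATP only indirectly.

I will rank the variants from replicate ethanol cultures, check expression and peroxisomal targeting of the lowest scorers, and shortlist those that pass both checks.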